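Heating a designed protein until it unfolds is meant to reveal how well it is built. Yet a small helical protein can resist heat and barely bind its target, possibly because its helices sit in the wrong arrangement. Designers adding crosslinks must therefore measure binding for each variant.

Stem cell biologists face a related difficulty. Cultures rich in two markers of pancreatic identity may produce hardly any insulin-making cells, perhaps through misdirected development, so protocols must be judged on final yield. The mechanisms differ, but in each field a candidate can pass the convenient test and fail the real task.

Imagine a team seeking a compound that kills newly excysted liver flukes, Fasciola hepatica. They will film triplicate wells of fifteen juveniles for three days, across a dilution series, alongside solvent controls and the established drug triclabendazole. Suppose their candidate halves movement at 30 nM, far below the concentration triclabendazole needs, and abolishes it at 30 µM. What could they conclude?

The observation again stops short of the goal, and counting all who reach the first milestone overcounts those who finish. Immobility is the team's heat resistance or identity marker, and death is their binding or insulin yield. They risk announcing complete killing and promoting the wrong drug.

Experience with these flukes, though limited, shows how wide the gap can be. Niclosamide inhibits movement at tens of nanomolar, yet most juveniles can remain alive after three days at a thousand times that level. Triclabendazole, a weaker immobiliser, kills at high doses. Neither potency nor complete stillness estimates death.

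The team could report potent motility inhibition, with survival "not determined". To claim more, they should wash the same flukes after filming and apply fluorescein diacetate, which turns living ones green, and propidium iodide, which turns dead ones red. With living and killed controls staining correctly, those counts can supply a survival figure.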